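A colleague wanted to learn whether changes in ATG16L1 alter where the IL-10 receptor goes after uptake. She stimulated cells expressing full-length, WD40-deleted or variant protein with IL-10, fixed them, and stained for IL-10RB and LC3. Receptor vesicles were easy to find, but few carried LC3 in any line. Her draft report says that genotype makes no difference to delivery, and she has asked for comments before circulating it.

The conclusion does not follow, because even the full-length control gave almost no signal to lose. IL-10RB probably passes through LC3-positive compartments too quickly for a snapshot to register much, whether delivery is normal or impaired.

She should repeat the experiment after one to two hours in 75–100 nM bafilomycin A1, keeping it present during 30 minutes with about 50 ng/ml IL-10. Overlap then becomes substantial with full-length protein and stays lower with the deletion, probably because onward traffic and degradation slow. The drug does suppress LC3-associated phagocytosis, another WD40-dependent process, but that is no reason to withhold it here.

The measure should be the LC3-positive fraction of each cell's receptor vesicles, with vesicle totals alongside, since WD40 loss lowers those too. A drug-only sample and a shifted-channel comparison will help account for accumulated autophagosomes.

Support for this approach is limited to engineered cells. She should find the shortest exposure that distinguishes her own controls, and only then compute (variant − deletion)/(full-length − deletion).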